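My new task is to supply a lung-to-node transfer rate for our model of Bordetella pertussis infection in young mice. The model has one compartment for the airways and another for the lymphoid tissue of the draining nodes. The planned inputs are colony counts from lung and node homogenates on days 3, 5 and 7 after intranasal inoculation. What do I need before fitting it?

First I need counts by location from matched nodes at every harvest. On day 5, some strains with active pertussis toxin give upward of a hundred node colonies per mouse while appearing only on the capsule or in nearby tissue. If I assign every colony to lymphoid tissue, I could fit a rate for entry that barely occurs. I will have to see what days 3 and 7 look like.

I will request sections stained for bacteria, B220, CD3 and DAPI, tiled in full at several depths. I want separate tallies for B-cell zones, T-cell zones, the capsule with the layer just below it, and surrounding tissue.

I also must not enter a zero too readily. Colonies per node times the fraction of volume scanned tells me how many sightings to expect if the bacteria are inside. At one or two, I will ask for additional sections.

I will label the culture data as viable node-associated burden, and fit a transfer term into lymphoid tissue only if intact bacteria appear in its zones.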